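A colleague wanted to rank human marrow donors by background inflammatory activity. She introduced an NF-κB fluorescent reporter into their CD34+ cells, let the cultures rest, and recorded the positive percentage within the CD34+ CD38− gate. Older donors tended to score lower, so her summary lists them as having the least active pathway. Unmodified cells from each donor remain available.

Rank the donors by phospho-p65 and endogenous target transcripts in uncultured stem-enriched cells instead. A reporter percentage can drop despite increased signaling, possibly because faint chronic activity is missed and strongly activated cells differentiate beyond the gate. Keep the present conclusion only if the endogenous measures are also lower. To interpret the fluorescence, compare stimulated and unstimulated aliquots for inducibility, then sort positive and negative cells and compare secondary colony formation across ages. The concern rests on a single mouse reporter line, and these checks will help show whether it applies to her cultures.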